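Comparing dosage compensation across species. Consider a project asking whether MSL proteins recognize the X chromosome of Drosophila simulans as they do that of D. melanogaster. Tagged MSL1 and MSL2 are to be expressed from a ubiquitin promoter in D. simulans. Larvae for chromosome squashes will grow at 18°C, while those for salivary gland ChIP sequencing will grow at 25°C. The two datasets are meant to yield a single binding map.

A combined map is hard to interpret if its two sources contain different amounts of the binding proteins, and a housekeeping promoter does not rule this out. In adult msl-1-null D. melanogaster females, wild-type MSL1 and MSL2-FLAG expressed together from Ubi-p63E at 86Fb are both more abundant at 18°C than at 25°C. Experience with GAL4/UAS would predict the opposite. The effect is not established in larvae or in another species, so the D. simulans work should begin with a measurement.

Rear half the offspring of one cross at each temperature, and dissect glands from third instars of the same sex. Load twofold serial dilutions of both extracts on one gel, stain for total protein, and probe for the tagged proteins and their partners. Verify any difference in a second, independent rearing. Throughout, keep transgene copy number constant.

Where levels agree, build the map as intended. Where either temperature gives more protein, first try preparing squashes and chromatin from larvae grown together, and base the map on the binding that holds under that shared condition.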